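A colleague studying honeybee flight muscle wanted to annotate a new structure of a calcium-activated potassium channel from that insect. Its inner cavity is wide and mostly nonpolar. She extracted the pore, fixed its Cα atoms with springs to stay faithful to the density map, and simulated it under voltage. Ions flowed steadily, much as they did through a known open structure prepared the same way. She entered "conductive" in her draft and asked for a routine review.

Repeat both simulations with the springs removed before keeping that label. They maintain the helix spacing that keeps the cavity wet. A shift of just a couple of ångströms can let hydrophobic residues face inward and displace enough water to stop most ions, so her setup could give similar currents for open and closed channels.

After about 50 ns of restrained filling, each protein should relax freely without a field for no less than 200 ns. Water numbers, helix separations, side-chain orientations and hinge hydrogen bonds must reach plateaus. She should then count net crossings in five to ten free, microsecond-long replicas at 300 mV in 1 M KCl.

If the bee pore remains wet and conducting, her annotation stands. If both hydration and flux sink well beneath the reference, its relaxed form is non-conducting, assuming that the contraction is limited, consistent, unique to that structure and free of lipid invasion or subunit separation.

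Support for this effect comes mainly from one pore and a homolog. Her original runs provide a useful comparison for testing it in the bee protein.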